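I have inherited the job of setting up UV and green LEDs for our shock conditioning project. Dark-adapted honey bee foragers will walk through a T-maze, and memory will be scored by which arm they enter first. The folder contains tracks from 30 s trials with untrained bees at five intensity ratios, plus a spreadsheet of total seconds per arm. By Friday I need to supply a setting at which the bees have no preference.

The spreadsheet tempts me to pick equal seconds, but we will be scoring entries. Time is roughly the fraction entering times the mean stay, and bees tend to stay longer in UV. To equalise time I would have to dim UV until it lost the first choice, perhaps drawing only a third of bees. Untrained animals would already seem to avoid it.

So I will extract first entries from the tracks, fit the fraction choosing UV against log intensity ratio, and take the ratio giving 0.5. Fresh bees must then give a confidence interval inside my margin, which I am setting now at 0.4 to 0.6.

Separately, I will plot the fraction in each arm every second. I expect surplus UV time at my setting, though that is an untested prediction, and the explanation based on stays is itself unproven. Counting departures from each light alone will show whether it is plausible here.

If entries and time disagree, more dimming will probably just swap biases. I will keep the entry match and compare trained bees with controls given identical light exposure.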